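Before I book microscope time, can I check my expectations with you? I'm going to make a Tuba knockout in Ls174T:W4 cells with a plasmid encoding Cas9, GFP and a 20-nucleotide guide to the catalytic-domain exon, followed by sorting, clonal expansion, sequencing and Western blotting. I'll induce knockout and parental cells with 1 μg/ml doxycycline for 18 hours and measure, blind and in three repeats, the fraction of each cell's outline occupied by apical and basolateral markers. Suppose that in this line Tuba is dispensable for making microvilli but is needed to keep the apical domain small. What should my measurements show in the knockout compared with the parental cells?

If microvilli don't need Tuba, the knockout cells should still build a brush border after doxycycline. What they lose is the restraint on its size, so apical membrane should spread into territory that would normally be basolateral. Since you're measuring fractions of one outline, a gain for one domain should come at the other's expense, and differences in overall cell size largely cancel.

Could Cas9 cutting elsewhere change that picture? It would have to disrupt a gene that also controls the brush border, probably on both alleles, in the very clone you picked. With a reasonably specific guide and transient expression, that is an unlikely coincidence, and it gives me no reason to predict anything different.

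Parental cells should therefore show a compact, microvillus-rich cap, with basolateral marker around most of the remaining outline. Across your three repeats, the knockout should still have microvilli, but with apical markers occupying a larger fraction of the outline and basolateral markers a correspondingly smaller one.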